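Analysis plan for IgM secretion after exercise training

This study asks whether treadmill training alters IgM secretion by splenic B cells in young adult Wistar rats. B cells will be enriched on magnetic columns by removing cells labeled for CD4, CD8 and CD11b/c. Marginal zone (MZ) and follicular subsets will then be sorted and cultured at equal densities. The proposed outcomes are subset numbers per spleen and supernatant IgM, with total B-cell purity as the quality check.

Anti-CD4 appears in a cocktail meant to leave rat B cells untouched. Although mouse MZ B cells lack CD4, most rat MZ B cells bear it, and nearly half stain about as intensely as CD4 T cells. The column could retain half or more of them and let follicular cells through. MZ numbers would be understated and cultures skewed toward CD4-low cells, even with excellent purity. The procedure is amended as follows.

1. CD4 will be omitted from both the cocktail and any dump channel. This is the essential change. T cells will be removed through CD3, and myeloid cells through CD11b/c.

2. MZ cells will be defined as CD45RA-positive and HIS57-bright, with IgM-high, IgD-low staining as the alternative definition. High CD1d will not suffice, because macrophages and dendritic cells share it.

3. Every depletion antibody will be screened on unseparated splenocytes, with MZ and follicular cells gated separately. Any that stains either subset will be dropped.

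4. Subset numbers per spleen will be calculated before enrichment, as the total viable count multiplied by the subset's fraction of viable cells. Any CD4 T-cell count will also require CD3 staining.

5. Residual non-B cells will be excluded by sorting on positive B-cell markers.

6. Each subset's recovery will be calculated for each animal as absolute output count divided by absolute input count. MZ recovery well below follicular recovery will be flagged as selective loss, regardless of purity.

7. CD4 staining will be examined in a separate aliquot. Before any B-cell signal is called an artifact, we will test both OX-35 and OX-38 with both MZ definitions, excluding CD11b/c-positive and OX-62-positive cells.

These checks matter because the staining is known from only two inbred strains, whereas our animals are outbred, and the depletion loss is a prediction. We will make no claim about CD4 transcription or function in MZ cells, since neither is established.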